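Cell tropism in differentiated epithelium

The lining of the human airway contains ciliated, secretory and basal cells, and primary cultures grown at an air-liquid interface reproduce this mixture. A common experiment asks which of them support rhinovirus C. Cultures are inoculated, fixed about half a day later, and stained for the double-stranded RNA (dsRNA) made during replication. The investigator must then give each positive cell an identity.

Identify the ciliated lineage by nuclear FOXJ1, and treat visible cilia as a separate observation. In primary human tracheobronchial cultures, early rhinovirus C replication occurs mainly in FOXJ1-positive cells, only some of which carry an apical tuft of acetylated α-tubulin. Calling every untufted cell non-ciliated therefore credits other lineages with infections that belong to this one. Infection might displace tubulin from the apex, or the cells might be too young to have cilia. FOXJ1 serves in either case, because it appears before cilia and its level changes little with infection.

Stain infected cultures and matched mocks for dsRNA, FOXJ1, acetylated α-tubulin and DNA. Acquire confocal sections 1 µm apart, and trace each signal to its cell in side views.

Because the support is pictorial rather than numerical, and findings vary among laboratories, score both markers in the same infected cells. Change lineage markers if many have tufts but lack FOXJ1. The expected result is a FOXJ1-positive majority that includes untufted cells, all of which should be reported as ciliated-lineage hosts.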